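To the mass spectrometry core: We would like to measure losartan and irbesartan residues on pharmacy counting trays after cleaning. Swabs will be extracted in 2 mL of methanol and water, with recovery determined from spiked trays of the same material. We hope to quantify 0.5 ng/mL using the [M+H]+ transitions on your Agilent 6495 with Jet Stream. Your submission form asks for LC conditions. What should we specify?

Incomplete pickup by the swab is what usually troubles people, and your spiked trays already account for it.

The blank on the form matters more, because it invites a stock answer for a measurement near the instrument's limit. How many ions an analyte yields depends partly on what is sprayed with it, and the size of that dependence can't be borrowed from unrelated compounds. Our stock answer for positive ions would be 0.1% formic acid. For your drugs, that could sacrifice around 90% of the signal and let trays with residues appear clean.

Please specify a C18 gradient with 1 mM ammonium fluoride. Most sartans respond about ten times better with it on this source, although it makes only a 20–40% difference to acidic herbicides and perfluorinated acids in negative mode. We don't know the reason, and the supporting evidence is limited, so we will verify it for both drugs.

Send a 5 ng/mL mixed standard and some blank swab extract. We will compare mean areas from replicate 2 µL injections in each additive, with a full flush between and generous acquisition windows. Before you swab the trays, we will also check that extract spiked at 0.5 ng/mL gives a signal-to-noise ratio of at least 10 on each weaker transition in fluoride.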